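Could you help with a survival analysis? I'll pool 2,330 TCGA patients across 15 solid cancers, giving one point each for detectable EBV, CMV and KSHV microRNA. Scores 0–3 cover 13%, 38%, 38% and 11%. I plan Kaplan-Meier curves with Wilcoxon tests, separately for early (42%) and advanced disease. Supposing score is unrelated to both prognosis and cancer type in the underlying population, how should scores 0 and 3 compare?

Let's put numbers on the groups first. We have about 303 patients scoring 0 and 256 scoring 3, which gives roughly 127 versus 108 with early disease and 176 versus 149 with advanced disease, if stage is evenly spread.

Could one group collect more aggressive cancers by luck? With score independent of cancer type, both groups sample the same mixture, and that variability is already part of what the test allows for. Unequal sizes cost precision without introducing bias. Near 50% survival, the standard error of the gap is roughly six percentage points, somewhat more with censoring. We would need a gap of around 12 to 15 points to look convincing, which chance seldom delivers.

Now we follow the handling. Freezing and extraction affect RNA quality, adapter ligation favours some sequences, barcodes can leak between libraries, and deeper sequencing finds more rare reads. Each can change a score without any change in infection. To separate survival curves, though, these effects must also track outcome, for example through batches dominated by one cancer. Our premise excludes that association, so they only shuffle patients among groups with the same prognosis.

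We should therefore expect scores 0 and 3 to have essentially overlapping curves within each stage group, with some wandering in the sparse tails and nonsignificant Wilcoxon tests. Advanced disease should fare worse at either score. Each test retains its usual 5% false-positive rate, so the chance of at least one across the two comparisons is about 10%.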